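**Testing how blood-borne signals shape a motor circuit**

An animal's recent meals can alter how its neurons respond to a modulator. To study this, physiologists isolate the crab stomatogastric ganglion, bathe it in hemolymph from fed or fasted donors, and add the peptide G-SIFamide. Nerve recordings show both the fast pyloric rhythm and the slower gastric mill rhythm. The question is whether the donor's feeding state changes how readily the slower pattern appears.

Plan on one informative exposure per ganglion. Although a preparation usually makes its own best control, 1 μM G-SIFamide in hemolymph removes most of its ability to produce the gastric mill response again. So does 10 μM in saline, and hours of washing cannot be relied on to reverse the loss. The mechanism is unknown.

The change is easily overlooked. Pyloric acceleration persists, and a test dose of 1 μM in saline seldom evokes gastric mill activity even in fresh tissue. Whichever hemolymph comes second therefore seems ineffective, while balancing the order dilutes any true difference.

Instead, assign ganglia at random to fed or fasted hemolymph. Record for 15 minutes in that hemolymph alone, then for 15 minutes with 1 μM peptide added. Recognize the rhythm by inferior cardiac neuron bursts of a second or longer, accompanied by pyloric pauses and coordinated gastric activity. Dorsal gastric timing is too variable for alternation with the lateral gastric neuron to serve as the criterion. Finally, calculate each ganglion's fraction of rhythmic segments and compare the groups as independent samples.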